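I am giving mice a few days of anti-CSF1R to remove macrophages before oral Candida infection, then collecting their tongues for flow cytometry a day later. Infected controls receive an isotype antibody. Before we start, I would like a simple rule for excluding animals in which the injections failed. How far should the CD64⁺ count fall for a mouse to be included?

The tissue is tongue, where brief blockade during acute infection largely removes Langerin⁺ dendritic cells and leaves Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells near control numbers. Those dendritic cells are also CD64-high, so a CD64 cutoff mixes lost and surviving populations and could exclude properly treated mice.

Include trypsin in the digest to release epithelial cells, split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin, and judge treatment by the fall in absolute Langerin⁺ counts against infected isotype controls. Evidence for this pattern is limited, so count the Langerin⁻ cells too.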